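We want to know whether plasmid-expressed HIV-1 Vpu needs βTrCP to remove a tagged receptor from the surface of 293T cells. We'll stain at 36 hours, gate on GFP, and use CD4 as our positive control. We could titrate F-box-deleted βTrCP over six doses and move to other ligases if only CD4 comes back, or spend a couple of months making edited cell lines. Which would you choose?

Your first route would drop a candidate because an interfering fragment did nothing, with a different target vouching for the fragment. But a blocker can relieve one of a protein's effects and spare another. Its control speaks only for the substrate and readout tested.

Here CD4 could return while your receptor stays down, and you might then search other ligases having discarded the right one. With Vpu in these cells, F-box-deleted βTrCP can miss a dependent target at every dose tested, even while rescuing another. Nobody knows why, or how often, and six doses won't protect you.

So make the lines. Knock out βTrCP1 and βTrCP2 together, since their functions overlap, and sequence every allele, as 293T cells may carry three or more. Then stably restore each paralog separately. They may not be interchangeable, and Vpu relies mainly on βTrCP2 to degrade CD4 and tetherin.

In each line, divide surface staining without Vpu by staining with it. If the ligase is required, this ratio should fall toward one in the knockout and recover with the relevant paralog. Run Vpu's βTrCP-binding serine mutant alongside. Its difference from wild type should vanish and return in step, although a gap may remain because the mutation can also disrupt AP-1 and AP-2 binding. Turn to other ligases if your receptor still goes down in a verified double knockout where CD4 is rescued.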